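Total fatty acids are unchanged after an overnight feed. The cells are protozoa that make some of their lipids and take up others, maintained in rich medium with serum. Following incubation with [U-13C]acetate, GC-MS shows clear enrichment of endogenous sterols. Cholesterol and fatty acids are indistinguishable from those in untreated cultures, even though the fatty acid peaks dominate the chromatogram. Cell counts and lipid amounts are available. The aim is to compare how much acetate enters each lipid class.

Do not conclude that acetate feeds only sterols. Large fatty acid peaks do not imply heavy use of acetate, because scavenging can fill that pool. If it is five to ten times larger than the sterol pool, equal incorporation gives five to ten times less excess enrichment, which natural 13C background can obscure.

1. Confirm uptake. Labelled endogenous sterols show that the tracer entered the cells. Cholesterol should remain unlabelled if the organism only imports it.
2. Predict each pool's excess by dividing incorporated tracer carbon by total pool carbon. Obtain the two figures independently, for example from a radiolabel pilot and a lipid assay. If the prediction approaches control scatter, use 14C, whose natural background is negligible.
3. Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine constant, since the supply of other precursors can shift the split.
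4. Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour. Resolve fatty acid methyl esters and sterols by thin-layer chromatography, then measure their radioactivity.
5. Divide band dpm by the medium's dpm per nmol of total acetate, nominally 1,110 for this recipe. Normalise to time and cell number. The answer covers retained label, leaving out other precursors and carbon lost during synthesis.
6. Run parallel 13C cultures to identify which sterols are made, and plot each species separately.
7. List fatty acid enrichment as below detection. An insignificant excess multiplied by pool size is not a reliable rate. Calculate only an upper bound from the detection limit and compare it with the radiolabel value.

The evidence for dilution is indirect and comes from one strain in rich medium, so it may not explain the whole discrepancy. To check it in your cells, see whether delipidated serum, longer labelling or more sensitive isotopologue analysis reveals fatty acid enrichment.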